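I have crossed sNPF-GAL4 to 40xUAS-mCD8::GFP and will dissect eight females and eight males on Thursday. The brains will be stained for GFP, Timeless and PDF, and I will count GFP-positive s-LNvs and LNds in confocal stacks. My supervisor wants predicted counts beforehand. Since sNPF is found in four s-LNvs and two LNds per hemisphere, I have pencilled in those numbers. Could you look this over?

Change your prediction to about zero of either cell type per hemisphere in females, and under 0.5 of each in males. Four and two describe the peptide, whereas a driver may capture only part of its gene's regulation. sNPF-GAL4 labels mushroom bodies reliably but rarely labels these clock neurons detectably, even with antibody-stained 40xUAS GFP.

This estimate rests on limited evidence for one line, so check it on Thursday. Fix around ZT20, locate the cells by Timeless and PDF, and only then score GFP, keeping the sexes separate.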